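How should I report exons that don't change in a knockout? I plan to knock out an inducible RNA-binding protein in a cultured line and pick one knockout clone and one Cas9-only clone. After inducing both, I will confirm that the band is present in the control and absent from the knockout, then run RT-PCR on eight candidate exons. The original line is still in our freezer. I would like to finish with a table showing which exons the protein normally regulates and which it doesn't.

A table drawn straight from those two clones could list real targets as unregulated. A band shows that the control makes some protein, but it may make far less than the original line. In the B-cell line BCBL-1, induced Cas9-only clones have much less of the viral regulator ORF57 than parental cells, although they still support lytic replication. If your control is similarly low, and if an exon needs more protein than it supplies, both clones would splice that exon alike.

The most useful change is to thaw the original line and include it from the start.

1. Induce parental, control and knockout cells together.
2. Blot the clones beside a dilution series of parental lysate, such as 100%, 50%, 25% and 12.5%. Probe an induction marker too, so you can recognise a culture that induced poorly.
3. Run RT-PCR on all three, adding several established targets. One responsive exon cannot speak for the others.
4. Calculate percent spliced-in as 100 × inclusion/(inclusion + exclusion), since the raw signal also follows transcript abundance.

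Then look at each exon that is unchanged between the clones. If the control is low and only parental cells differ from the knockout, suspect dosage. Try restoring the protein in the knockout at graded doses up to the parental level. If splicing follows dose, adopt a control near that level, or use parental cells if no clone comes close.

If the control matches parental expression, or all three splice alike, test whether other factors are compensating, which no blot of your protein can reveal. Try acute depletion in parental cells first, as it leaves little time to adapt.

Save those follow-ups for negatives that your conclusion depends on. Write "little influence under these conditions" when the control matches parental expression, known targets respond and depletion agrees. List the other negatives as "no difference between clones".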